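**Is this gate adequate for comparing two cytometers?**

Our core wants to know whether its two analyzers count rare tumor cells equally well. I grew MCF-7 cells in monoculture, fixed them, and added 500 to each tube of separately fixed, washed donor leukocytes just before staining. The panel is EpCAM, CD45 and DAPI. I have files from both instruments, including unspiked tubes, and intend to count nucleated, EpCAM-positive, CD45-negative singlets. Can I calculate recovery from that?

**Best answer**

Yes, that gate suits these samples.

Requiring CD45 negativity causes trouble in patient blood, where some real circulating tumor cells carry CD45. One way they get it is by taking up leukocyte vesicles over a period of hours. Those samples call for a separate leukocyte lineage cocktail, with CD45 used only to subdivide the candidates. Your MCF-7 cells, however, grew without leukocytes and were already fixed when they met them. They started out CD45-negative and had no opportunity for that uptake.

Gate singlets with a scatter region wide enough for the line, keep DAPI-positive events, and count the EpCAM-positive, CD45-negative population. Apply identical gates to the unspiked tubes. If you acquired each tube completely, the calculation is:

Recovery (%) = 100 × (spiked count − unspiked count) / 500.

If you acquired only part, scale each count to the whole tube first. Compare the analyzers across replicate tubes, since pipetting so few cells adds variation. Describe the result as recovery of a fixed cell line, which is what your instrument comparison needs.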